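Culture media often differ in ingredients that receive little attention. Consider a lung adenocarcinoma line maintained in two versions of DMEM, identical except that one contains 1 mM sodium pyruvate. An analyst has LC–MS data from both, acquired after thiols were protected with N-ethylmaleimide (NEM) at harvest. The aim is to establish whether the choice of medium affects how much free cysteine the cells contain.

A trapping reagent measures everything that can become available to it. Cysteine and pyruvate exist in equilibrium with the adduct 2MTDC, and even dilute NEM drives that adduct to dissociate. Cys–NEM consequently represents free plus reversibly bound cysteine, and may conceal a difference between the media altogether.

The free pool is better compared through reactions that are already irreversible before lysis. Cysteine reacts with dihydroxyacetone phosphate to give 1DC, and with glyceraldehyde-3-phosphate to give 3GC.

Saline-washed cells are extracted in 80% methanol alone, and extracts are adjusted to cell volume. The two isomers ([M−H]⁻ 192.0336) are separated by HILIC and identified against equally spiked labelled standards. For each, calculate:

Fold change = (conjugate area / standard area) with pyruvate ÷ (conjugate area / standard area) without pyruvate.

Values below one suggest sequestration when 2MTDC rises in unspiked extract and Cys–NEM does not decline. This reading requires comparable triose phosphate levels and conjugate export, both of which should be measured. The surrogates yield no absolute concentration and have been little tested, so their response to cystine supply should be confirmed in each line.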